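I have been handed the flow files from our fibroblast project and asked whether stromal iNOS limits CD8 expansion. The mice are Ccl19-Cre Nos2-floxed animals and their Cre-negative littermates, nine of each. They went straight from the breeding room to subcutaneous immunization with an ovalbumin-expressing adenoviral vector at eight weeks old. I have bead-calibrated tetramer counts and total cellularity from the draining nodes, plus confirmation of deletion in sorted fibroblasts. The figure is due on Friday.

Is there any reason to distrust a direct comparison? The trouble I associate with stromal iNOS comes from marrow chimeras. When a deficient host has been irradiated, its inflamed nodes may stop trapping lymphocytes, and the shortage of recruited precursors passes for weak proliferation. With such animals I would need swelling ratios for every chimera type, along with unirradiated comparators, before reading anything into the counts.

These mice got their deletion by breeding and were immunized with no prior treatment. The combination of irradiation and host deficiency never occurred, so I have no transplantation effect to control for and can analyze them in the ordinary way.

I will apply one set of gates to all files, convert tetramer events to cells per node using the beads, and compare log counts between genotypes with each mouse as one observation. The figure will show individual animals and the ratio of geometric means with its confidence interval. Higher counts in Cre-positive mice would support a restraining role for iNOS in the targeted stroma.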